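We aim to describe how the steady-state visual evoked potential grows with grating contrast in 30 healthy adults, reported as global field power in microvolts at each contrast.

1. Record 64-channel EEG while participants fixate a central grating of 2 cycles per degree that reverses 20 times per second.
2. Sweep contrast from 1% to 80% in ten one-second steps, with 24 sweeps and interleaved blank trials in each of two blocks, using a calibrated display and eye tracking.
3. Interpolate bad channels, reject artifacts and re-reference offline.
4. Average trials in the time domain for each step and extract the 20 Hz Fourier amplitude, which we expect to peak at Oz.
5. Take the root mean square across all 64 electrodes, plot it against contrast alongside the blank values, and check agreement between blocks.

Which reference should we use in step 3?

The root mean square in step 5 largely settles the choice. Global field power is the spatial standard deviation of the scalp voltages, and a root mean square equals that only when the mean across electrodes has been subtracted. With Cz or the mastoids as reference, any 20 Hz activity at that site would enter every channel, and the result would depend on the site chosen.

I do wonder whether a response concentrated at Oz is a problem for an average reference. A 64-channel cap misses the underside of the head, so the mean will contain some occipital signal, and subtracting it will slightly reduce Oz and put an inverted copy elsewhere. That would matter for claims about frontal sources. Here it does no harm, because global field power depends only on the differences between electrodes, which subtracting a common signal leaves intact.

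Taking Fourier amplitudes discards phase, which would cause trouble if the reference were subtracted afterwards. You re-reference the waveforms first, so phase differences across the scalp are handled properly. A bad channel could contaminate the average, but interpolation and artifact rejection also come first, and every participant ends up with the same 64 sites.

At the lowest contrasts, noise will keep the amplitude above zero even without a response. Averaging in the time domain reduces that floor, and the blanks show where it lies. Twenty reversals per second puts the main reversal response at 20 Hz, and each one-second step holds exactly twenty cycles, so the frequency you extract fits both the stimulus and the window.

I am confident the usual choice is right for this outline. Use the common average of all 64 scalp electrodes, computed after interpolation as step 3 already has it, and go ahead as planned.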